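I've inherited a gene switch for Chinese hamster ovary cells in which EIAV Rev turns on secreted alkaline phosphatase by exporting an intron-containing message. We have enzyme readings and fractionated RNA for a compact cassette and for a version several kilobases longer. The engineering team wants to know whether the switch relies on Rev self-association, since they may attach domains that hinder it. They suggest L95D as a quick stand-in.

That stand-in would probably shut off both cassettes and make us abandon usable designs. L95D damages nuclear localization too, so its failure cannot tell us whether self-association was needed.

I'll make two replacements. One is L95D with an SV40 nuclear localization signal at the C-terminal end, which multimerizes very poorly and regains some nuclear access. The other is E109K, which localizes properly but has a gentler assembly defect.

Each cassette needs its own verdict, as the longer message is more likely to depend on multimerization. I'll run dose series beside wild-type Rev and empty vector, measuring RNA in whole cells and both fractions. A very short Rev-dependent transcript will show each mutant's baseline handicap, and only a clearly larger deficit will count. A long control should be impaired.

I can't assume these mutants behave identically in hamster cells, so I'll confirm localization by antibody staining and weakened association by co-immunoprecipitation. Even if the compact cassette passes, the team will need to test their actual fusion on the message they intend to use.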